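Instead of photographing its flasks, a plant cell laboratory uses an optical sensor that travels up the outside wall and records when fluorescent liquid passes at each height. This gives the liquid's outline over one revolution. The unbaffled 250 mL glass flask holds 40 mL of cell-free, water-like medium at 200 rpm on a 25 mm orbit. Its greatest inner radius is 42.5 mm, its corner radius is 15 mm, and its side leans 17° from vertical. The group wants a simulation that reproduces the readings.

**1. How should these dimensions become a model wall?**

Make the corner arc tangent to the cone by carrying it through 90° + α, here 107°. It ends at height r(1 + sin α) = 19.4 mm and radius R − r(1 − cos α) = 41.8 mm.

This choice matters most. The customary 90° arc leaves a kink, and although the wall moves by only a fraction of a millimetre, the crest and tail may sink by as much as 15 mm or so. A static paraboloid misses this, probably because the kink acts on liquid flowing over it. Evidence for the size is limited, and running both shapes would establish it at 200 rpm.

**2. How is an outline calculated for comparison with the sensor?**

Use a volume-of-fluid solver with k-ω SST turbulence and wall cells around 140 µm. Besides gravity, impose a rotating horizontal acceleration of (2πn)²d₀/2. With n = 3.33 per second and d₀ = 0.025 m, this is 5.5 m/s².

Find the height at which liquid fraction equals 0.5, and express both datasets against angle from the centrifugal force. Repeat between 0.05 and 1 mm from the wall. An almost level trace represents film, so continue inward until the bulk shape stops changing.

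**3. What would justify trusting the result?**

Inspect the leading edge, crest and tail individually. The crest should agree or lie up to 3 mm low. The tail blends into film and is less certain, but a low tail with a shoulder near 19 mm sends you back to the junction, whichever instrument supplied the readings. Contact angle, surface tension and unresolved water film are unlikely causes.

Finally, compare integrated viscous plus turbulent dissipation with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Here ρ is density, d = 2R, V is fill volume and Re = ρnd²/η for viscosity η, all in SI units.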